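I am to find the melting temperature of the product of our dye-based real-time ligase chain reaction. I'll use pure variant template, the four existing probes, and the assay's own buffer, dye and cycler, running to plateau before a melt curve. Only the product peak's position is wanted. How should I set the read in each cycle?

Melting temperatures shift with salt and dye, but I'm using the assay's own mix, so that is covered.

I do notice that the enzyme stays active during measurement, which gives unwanted reactions extra time. Here ligase probably joins transiently bound probes even above their Tms. In a rare-allele screen, a long read brings wild-type signal forward and conceals real positives.

To mislead me, though, the product's origin or arrival time would have to matter. Adjacent probes joined during the read make the same duplex as those joined at the intended step, and it melts at the same temperature. I'm going to plateau anyway.

I'll keep the cycler's ordinary read time, cycle until fluorescence levels off, run the melt and record the product peak.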